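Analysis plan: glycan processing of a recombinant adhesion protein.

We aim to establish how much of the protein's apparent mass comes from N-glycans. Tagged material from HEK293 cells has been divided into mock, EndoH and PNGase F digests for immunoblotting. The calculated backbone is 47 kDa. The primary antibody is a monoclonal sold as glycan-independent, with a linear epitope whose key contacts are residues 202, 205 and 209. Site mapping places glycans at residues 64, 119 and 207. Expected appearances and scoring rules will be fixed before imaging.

PNGase F leaves aspartate wherever it releases a glycan from asparagine. Residue 207 will therefore gain a charge between antibody contacts, which glycan independence does not guarantee the antibody will tolerate. We anticipate a faint or absent 47 kDa band, whereas EndoH preserves the asparagine and may preserve detection.

Because this expectation rests on sparse evidence, every digest will also be stained for total protein, beside an enzyme-only control, and probed for a tag distant from the glycans. A blank lane with both readouts positive will be scored as lost recognition, and mass will be read from the tag blot.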